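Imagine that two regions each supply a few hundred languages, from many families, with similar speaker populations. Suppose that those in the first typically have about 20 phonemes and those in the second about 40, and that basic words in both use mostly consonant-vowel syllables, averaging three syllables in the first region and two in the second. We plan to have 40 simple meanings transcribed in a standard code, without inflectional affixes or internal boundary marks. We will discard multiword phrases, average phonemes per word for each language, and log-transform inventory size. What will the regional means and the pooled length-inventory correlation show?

Each word starts as mostly consonant-vowel syllables, so three syllables supply about six phonemes and two supply about four. Selecting the citation form leaves inflections behind, but compounds and derivational affixes can pass through unmarked. These could lengthen some entries, and discarding phrases will not remove them. However, the stated syllable averages already describe the basic words, and simple meanings are usually expressed by simple forms. Even an extra four phonemes in a tenth of one region's words would add only 0.4, against a gap of two.

Transcription may next merge distinct sounds or drop tone and vowel length. Merging changes a segment's identity but leaves it in the count. Splitting affricates or aspirates into several characters could lengthen words in the larger-inventory region, but closing the gap would require two spurious segments in every word, and counting phonemes avoids this. Averaging then dampens individual oddities, while taking logarithms preserves the order of inventories, separating the regions by about 0.7 natural-log units.

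The means should therefore be about six phonemes per word in the first region and four in the second, with a clearly negative pooled correlation. Its size depends on within-region scatter, and it reflects the regional contrast without establishing the same relationship within either region.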